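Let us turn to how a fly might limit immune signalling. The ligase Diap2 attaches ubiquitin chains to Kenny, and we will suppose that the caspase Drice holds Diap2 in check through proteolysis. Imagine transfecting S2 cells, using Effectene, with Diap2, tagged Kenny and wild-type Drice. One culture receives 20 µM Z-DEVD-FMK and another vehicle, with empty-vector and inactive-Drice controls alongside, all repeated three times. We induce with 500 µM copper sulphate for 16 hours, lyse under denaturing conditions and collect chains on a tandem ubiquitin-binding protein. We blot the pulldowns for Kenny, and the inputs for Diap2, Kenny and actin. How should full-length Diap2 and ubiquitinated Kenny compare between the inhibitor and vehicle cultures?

If this comparison misled us despite good controls, I would look first at the pulldown, since the input blots cannot report on capture. A tandem ubiquitin-binding protein must stay folded, so the denaturant needs diluting before binding. That is routine, however, and outright failure would also erase the Kenny smear in the inactive-Drice control. Saturation by cellular ubiquitin chains would be less visible, but with equal lysate loads it should reduce recovery similarly in both cultures. Hiding the difference would require competing chains to rise about as much as Kenny's do, which is unlikely.

Further back is the inhibitor. Z-DEVD-FMK is not exclusive to Drice, and inactive Drice cannot reveal the drug's other targets. Inhibiting the related caspase Dcp-1 would probably push in the same direction. Some inhibition of Dredd could confound a Relish or antimicrobial peptide readout, but you are measuring ubiquitination driven by overexpressed Diap2, upstream of Relish cleavage. An off-target effect would have to outweigh the gain in ligase, and any substantial loss of Kenny would show in the inputs. Provided the inhibitor is present during induction, 20 µM of this cell-permeable, irreversible compound is a reasonable dose for protecting newly made Diap2.

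On your model, the inhibitor culture should therefore contain more full-length Diap2 and give a stronger high-molecular-weight smear of ubiquitinated Kenny than the vehicle culture, with similar actin and broadly similar total Kenny. It should approach the inactive-Drice control, whereas in vehicle, active Drice cleaves Diap2 and keeps Kenny ubiquitination lower.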